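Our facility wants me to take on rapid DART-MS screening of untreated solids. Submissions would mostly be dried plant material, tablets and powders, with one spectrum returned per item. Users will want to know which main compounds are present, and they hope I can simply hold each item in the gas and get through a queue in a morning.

My first concern is what each item leaves behind. Powders contaminate the interface, but so can intact things, as leaves shed and tablets crack in the heat. That risks false positives and a morning spent cleaning.

Closed paper cones prevent the visible contamination and heat damage, so I need a stock of 7 cm, 80 g/m² filter discs. Each gets folded in half twice, loaded at the tip and clamped. A holder with a height stop will keep the tip on the gas axis.

I will use positive mode, helium at 3 L/min, a 3 cm source-to-inlet gap and 30-second exposures. For 10 mg of leaf I want 350 °C and a 50 V grid. Whole tablets get 300 °C and 20 mg powder portions get 200 °C, both at 350 V.

Signal-to-noise will usually suffer, so missing targets go to a more sensitive method. I will bracket samples with empty cones and inspect sample and interface, cleaning and first trying less material or heat after any carryover, residue or scorching. Anything that could shed goes in a cone.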